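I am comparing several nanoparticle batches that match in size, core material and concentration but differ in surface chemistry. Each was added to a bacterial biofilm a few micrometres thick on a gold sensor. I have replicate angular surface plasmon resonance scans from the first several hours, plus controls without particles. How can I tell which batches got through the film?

A quick ranking by angle could label penetrating batches as failures, because biofilm loosening can depress the angle for roughly eight hours either way. Waveguide tracking may also fail as that faint feature fades. Instead, fit each unrescaled dip for its lowest reflectivity, which increases when particles scatter near the gold. Take the change since injection, remove the control's change, and favour large, prompt, persistent increases exceeding replicate variability. The evidence is still slim, so check with confocal microscopy: restructuring can raise the minimum, and weakly scattering particles may leave it flat.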